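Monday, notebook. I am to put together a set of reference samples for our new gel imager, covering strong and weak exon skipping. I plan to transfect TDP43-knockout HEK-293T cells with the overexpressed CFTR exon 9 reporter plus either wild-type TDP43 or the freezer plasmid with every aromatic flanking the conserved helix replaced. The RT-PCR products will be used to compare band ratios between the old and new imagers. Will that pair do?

This mutant causes trouble when its poor splicing is blamed on lost condensation, because the two flanking tryptophans contribute to reporter splicing separately from forming droplets. Here I am comparing two imagers on the same PCR products, and the reason a sample skips poorly never enters the comparison. I only need different band ratios. Replacing all the flanking aromatics severely impairs skipping of this reporter in these cells, which suits me well. I will transfect the two plasmids as planned, run the products and photograph the same gel on both instruments.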